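Read hastily, a sludge test can declare a polymer devoured when microbes have left much of it uneaten. The test records carbon vanishing from solution, and carbon can also vanish without being metabolised, probably by sticking to surfaces.

An iron assay can likewise promise more magnetic nanoparticles than a vial holds. Citric acid, added as a stabiliser, dissolves some of the material, and the assay counts that iron anyway. Both measurements are broader than their labels.

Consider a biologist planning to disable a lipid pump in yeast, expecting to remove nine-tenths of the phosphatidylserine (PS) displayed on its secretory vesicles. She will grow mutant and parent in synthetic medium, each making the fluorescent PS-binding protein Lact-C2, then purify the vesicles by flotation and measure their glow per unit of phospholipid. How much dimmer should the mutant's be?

Her glow is another inclusive tally, and removing one contributor leaves the rest standing. Light unrelated to PS, like uneaten carbon or dissolved iron, would be booked as the real thing, making a crucial pump seem minor.

As it happens, vesicles without PS do glow, for reasons unknown. The amount depends on the growth medium, and sparse evidence puts it near two-thirds of normal in hers. She might see only 30% dimming.

To recover the true loss, she should prepare vesicles from a matching cho1Δ strain, which makes the probe but no PS. All three strains should grow in the same medium, with the 1 mM ethanolamine that cho1Δ needs. She should then subtract its reading from both others before comparing them.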